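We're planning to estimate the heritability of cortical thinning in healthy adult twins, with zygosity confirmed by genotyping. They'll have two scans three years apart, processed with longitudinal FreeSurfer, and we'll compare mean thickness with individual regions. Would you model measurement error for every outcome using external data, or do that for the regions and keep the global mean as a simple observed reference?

Misclassified twins are what people usually ask about, and your genotyping settles that.

Look instead at the idea of treating a summary of many parts as nearly free of error. What counts is the fraction of its variance that is error. Since summarising also evens out true differences among the parts, that fraction may barely move, however small the error becomes.

In a twin model, independent measurement error is counted as unshared environment. Correcting the regions while leaving the mean alone would depress only the global heritability, and you might conclude that genes govern local thinning more than overall thinning.

Model error for everything. Whole-cortex averaging in healthy adults reduces real variation in slopes roughly in step with noise, leaving mean thickness only as reliable as an ordinary region, or a little better. For each outcome, obtain slope variance, S, from comparable adults followed beyond four years with at least four scans, and error variance, E, from rescans days to weeks apart. Your slopes will have error variance E/4.5 and reliability S/(S + E/4.5). Which measures look best varies considerably by dataset, so draw both components from several cohorts and rerun the heritability comparison with each set.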